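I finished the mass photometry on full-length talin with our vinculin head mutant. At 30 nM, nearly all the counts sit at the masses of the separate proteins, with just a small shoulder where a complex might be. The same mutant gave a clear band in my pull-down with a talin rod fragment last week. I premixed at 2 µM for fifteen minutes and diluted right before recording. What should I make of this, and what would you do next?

My best bet is that the mutant binds, but full-length talin is a much poorer partner than the rod fragment. Talin is autoinhibited, with most vinculin-binding sites buried in helical bundles, whereas fragments can expose them more readily. Weak complexes can also fall apart within seconds at 30 nM, so your two results are compatible.

I would do the following, in order:

1. Record each protein alone at the same concentration. A real 1:1 complex should appear only in the mixture, at about 270 kDa plus the mass of your vinculin construct. Free talin dimer would be near 540 kDa.

2. Run the mutant with the rod fragment using the same premix and dilution, provided the mass shift is resolvable. This is the most informative comparison, because a clear complex points to talin autoinhibition. If there is none, suspect dissociation or bead effects in the pull-down.

3. Test for dissociation by comparing the start and end of your existing movie, then recording again five minutes after dilution. A shrinking shoulder means you are losing complex, although a steady one could mean most was lost before recording.

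4. Trap the complex by treating the 2 µM mix with 0.5 to 1 mM BS3 for 30 minutes at room temperature in HEPES. Quench with 50 mM Tris, then dilute. Treat each protein alone too, since crosslinking can create oligomers.

5. If there is still little complex, premix for an hour at room temperature, since exposing the sites can be slow. Compare your usual salt with 500 mM, which opens talin, or use a talin mutant with weakened autoinhibition.

6. Consider whether the vinculin is open enough. If your mutant is N773A/E775A, it weakens only one of the two contacts between head and tail, so it may bind a fragment yet engage closed talin poorly. Adding K944Q/R945Q/K1061Q in the tail disrupts the other. The complex may still not survive at 30 nM, so compare both mutants with and without crosslinking.

Keep vinculin within about twofold of talin, or its peak will swamp the counts. If the shoulder remains ambiguous, use analytical size exclusion at 5 to 10 µM and run the fractions on a gel. Include wild-type vinculin of the same length before attributing anything to the mutation.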